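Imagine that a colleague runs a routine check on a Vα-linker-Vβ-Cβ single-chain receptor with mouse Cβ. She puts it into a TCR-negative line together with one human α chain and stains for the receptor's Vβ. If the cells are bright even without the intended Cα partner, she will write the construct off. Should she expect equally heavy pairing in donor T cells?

Her test cannot predict that, because it gives α no other partner. Full-length human β can remove most of this pairing, and endogenous β probably does likewise. She should silence the receptor with a CDR3α mutation, confirm surface expression without multimer binding when Cα is supplied, then add parental α with and without a human β of another Vβ family. Restored binding reveals Vα replacement. If β abolishes it, she should keep the construct, but test binding and function in primary T cells overexpressing parental α before advancing, since working hybrids can persist there.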